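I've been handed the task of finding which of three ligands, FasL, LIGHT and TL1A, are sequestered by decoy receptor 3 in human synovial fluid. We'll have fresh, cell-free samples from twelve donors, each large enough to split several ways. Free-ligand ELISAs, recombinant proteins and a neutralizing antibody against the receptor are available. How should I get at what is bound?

Donors will differ widely, but splitting samples makes each donor their own control.

The easy route is to add antibody and see what goes up. That would make one releasing agent the reporter for three separate complexes. Such a readout weights every pool by how readily the agent empties it, and a pool that resists disappears from view.

If LIGHT, say, stayed attached while the others came away, I would wrongly cross it off. I have no evidence that this receptor behaves so. But an antibody to the decoy FLT-1 does discriminate between ligands on a plate, and with no known mechanism I can't predict ours.

Since a neutralizing antibody can release only some ligands, even from overlapping sites, I'll choose the method ligand by ligand. I'll bind each to immobilized receptor first, starting with 2 ng/ml for two hours. Six hours with titrated antibody or isotype will follow, with ligand held constant, and then a wash and detection of what is retained. For displaced ligands I can use antibody release, after confirming that the antibody leaves the ELISA standards unchanged and excess receptor suppresses their signal. For the rest, I'll capture the receptor from the fluid and measure the attached ligand directly.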